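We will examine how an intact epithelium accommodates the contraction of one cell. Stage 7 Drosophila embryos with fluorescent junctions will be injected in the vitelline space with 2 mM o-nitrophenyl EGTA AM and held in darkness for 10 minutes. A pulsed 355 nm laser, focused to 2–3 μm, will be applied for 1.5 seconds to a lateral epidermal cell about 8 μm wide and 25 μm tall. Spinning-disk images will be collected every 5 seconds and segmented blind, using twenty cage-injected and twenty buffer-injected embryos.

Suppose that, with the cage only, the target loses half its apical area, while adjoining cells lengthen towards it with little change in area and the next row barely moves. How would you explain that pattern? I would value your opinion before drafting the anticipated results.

The pattern is best explained by active contraction of the target, accommodated passively by its immediate neighbours. Released calcium activates apical actomyosin, which draws the shared junctions inward. The adjoining cells change shape more readily than area, so they lengthen towards the target.

The geometry fits. Halving the area of an 8 μm cell moves its edge inward by roughly 1.2 μm and gives up about 25 μm². Even if six neighbours absorbed all of that, each would gain only about 8%. Displacement falls with distance, so the next row should move by just a fraction of a micrometre.

Could stray ultraviolet light or spreading calcium be activating the neighbours too? The focus sits well inside one cell, the light weakens sharply as it diverges, and cytoplasmic buffering limits calcium spread. Appreciably activated neighbours should also constrict, whereas yours stretch and keep their area, so this does not alter the interpretation. The buffer controls exclude illumination alone as the cause.

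I would draft this as single-cell constriction, with the strain absorbed mainly by shape change in the first ring.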